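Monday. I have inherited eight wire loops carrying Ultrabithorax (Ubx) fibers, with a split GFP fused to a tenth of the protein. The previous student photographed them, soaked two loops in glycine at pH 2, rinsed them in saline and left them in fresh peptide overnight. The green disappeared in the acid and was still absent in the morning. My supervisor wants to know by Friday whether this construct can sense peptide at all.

A quick verdict of "dead construct" could discard a working sensor. Saline does little to screen charge, and once the peptide leaves, the negative rim of the pocket probably clings to positive Ubx and shuts out fresh peptide. GFP's small net charge hides that patch.

I will strip unused fibers, preferably 10–20 µm thick, in 100 mM glycine-HCl, pH 2.0, then wash three times in 100 mM sodium phosphate, pH 8.0. Both solutions get 1.25 M NaCl. The useful window is 1.0–1.25 M, because 0.5 M is insufficient and 1.5 M leaves a glow that masks binding.

Half the fibers will then sit overnight at 25°C in 120 µM peptide, 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0. The rest get buffer alone. I will normalize green to diameter and blue dityrosine fluorescence, then to untreated fibers.

The evidence behind this is thin, so if both sets stay dark, I will scan 0.5–1.5 M salt in 0.25 M steps before judging the construct.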